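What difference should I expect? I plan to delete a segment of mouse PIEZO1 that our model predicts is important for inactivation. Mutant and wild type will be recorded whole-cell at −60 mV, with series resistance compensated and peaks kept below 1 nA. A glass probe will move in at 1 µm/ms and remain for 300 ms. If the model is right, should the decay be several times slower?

Best answer: Voltage error is the standard worry with kinetics, but compensation and modest currents should keep it small.

The harder issue is that you are timing a response inside something that won't sustain a load. Deform a viscoelastic body quickly and hold it, and much of the force soon disappears. When two processes can each end a response, disabling one reveals little if the other is fast.

An indented cell can lose more than half the force within roughly a tenth of a second, and PIEZO1 probably deactivates along with it. So even if your model is right, you may see only slight slowing, or a wild-type time constant, and abandon a correct idea. Clear slowing is possible too, particularly if the deletion also slows deactivation. Results across laboratories aren't uniform, so you will have to check how your mutant behaves.

Whatever poking shows, test the prediction by cell-attached pressure clamp, ideally first. Zero the resting potential with high potassium, hold at −60 mV and give 500 ms steps in 5 mmHg increments to about −80 mmHg. Near saturation, wild type typically keeps about a fifth of its peak at the end of the step, whereas an impaired mutant may keep half.

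Then apply −60 mmHg immediately after 500 ms at −20 mmHg. Relative to a rested pulse, wild type should give about half the peak, while a poorly inactivating mutant should retain most of it. Count the result against your model only if both measures match wild type.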